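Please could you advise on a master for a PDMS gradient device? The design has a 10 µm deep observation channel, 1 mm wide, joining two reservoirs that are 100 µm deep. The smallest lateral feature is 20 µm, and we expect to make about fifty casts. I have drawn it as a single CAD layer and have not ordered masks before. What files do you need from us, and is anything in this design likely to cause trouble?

The design is feasible as a two-layer SU-8 master on silicon, but it needs two changes: a separate CAD layer for each depth, and support for the observation channel. At 1 mm wide and 10 µm deep, its roof is likely to sag and bond to the glass.

I would add posts about 30 to 50 µm across, with gaps of about 100 µm. If posts would disturb your observations, use parallel channels about 100 µm wide instead. Reservoirs much wider than 1 to 2 mm may need supports too.

Please send:

- A GDSII or DXF file at true scale, with closed outlines and the units stated.
- One layer for the 10 µm channel and another for the 100 µm reservoirs. Extend the channel 100 to 200 µm into each reservoir so slight misalignment cannot break the connection.
- A dimensioned PDF showing depths, tolerances, ports and which areas should contain liquid.

You will need two masks with matching alignment marks, so hold off ordering until the marks and wafer size are agreed. SU-8 stays where it is exposed, so channels should be clear on a dark background, with posts as opaque dots. High-resolution film masks are inexpensive and usually adequate at 20 µm. Choose chrome for the shallow layer if smooth edges or precise widths matter, and keep the 20 µm features in that layer if possible.

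Fifty casts is realistic if the master is hard baked, silanized and peeled gently. An epoxy or polyurethane replica made from an early cast is a useful backup. Fit several copies on the wafer, including different post spacings, and leave about 5 mm around ports for punching and bonding.

In use, even a small difference in reservoir level will drive flow and distort the gradient. Give each reservoir two ports so you can fill it without trapping air and then seal it.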